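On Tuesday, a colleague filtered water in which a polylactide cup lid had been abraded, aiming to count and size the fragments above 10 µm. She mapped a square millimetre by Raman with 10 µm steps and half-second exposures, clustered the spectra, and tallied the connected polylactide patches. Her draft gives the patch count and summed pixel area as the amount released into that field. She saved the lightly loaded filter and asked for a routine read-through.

Both figures should be labelled probable underestimates. Half a second often gives too little signal at a fragment's border for clustering to assign it, and some fragments go entirely unrecognised. Number might be low by around twofold and area by around threefold. The count is the less predictable figure, because one fragment can appear as several patches. Those rough sizes must not be used as multipliers.

I recommend clamping the saved filter flat and imaging it in darkfield, with more than about 50 pixels on the smallest target. She should apply local thresholds separately for large and small fragments and tune them against several manually outlined images. Each detected fragment then needs a library match from about 20 s of signal near its centre. The revised draft should give the confirmed count and summed optical area.

Since other groups have had varying results, she should also measure her own recovery. She can superimpose map and photograph, reunite split patches, remeasure unassigned fragments, and divide the mapped area by the optical area of confirmed polylactide.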